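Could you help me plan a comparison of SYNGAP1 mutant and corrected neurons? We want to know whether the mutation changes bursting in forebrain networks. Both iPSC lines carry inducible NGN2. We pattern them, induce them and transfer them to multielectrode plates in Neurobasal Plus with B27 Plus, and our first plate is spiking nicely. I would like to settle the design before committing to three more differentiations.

Change the transfer medium first. Immediate Plus shifts even patterned neurons toward posterior fates without silencing them, so you could measure a convincing genotype effect in the wrong cell type.

For both lines, complete four to six days of patterning, ideally six, before any doxycycline. After two days of induction, transfer into standard Neurobasal with B27 lacking vitamin A, and introduce Plus seven days later. Lines may differ, so verify high FOXG1 and TBR1 and low HOXA1 in each genotype two weeks after transfer. Then compare bursting across your independent differentiations, recording through week seven.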